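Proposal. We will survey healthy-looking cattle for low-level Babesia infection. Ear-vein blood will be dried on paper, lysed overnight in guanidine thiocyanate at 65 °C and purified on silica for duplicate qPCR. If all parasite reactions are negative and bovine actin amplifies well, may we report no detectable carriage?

Review. The extraction uses an extreme setting without a milder comparison, and such settings can lie beyond peak performance. Excess lysine hydrochloride, for instance, forms its coloured product with glutaraldehyde more slowly than a moderate dose does, probably owing to salt.

Your excess may be time. With malaria blood spots, this overnight treatment can render sparse parasite DNA undetectable while host recovery improves. The cause is unknown and Babesia may differ, but I suspect that you could miss carriers.

Those negatives would be inconclusive, because host DNA cannot certify parasite recovery. First compare one-hour and overnight lysis, using at least three low-density Babesia spots each and duplicate reactions. A loss should appear as later or absent parasite amplification. Use one hour unless the parasite Ct supports longer, and carry a weak positive through every batch.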